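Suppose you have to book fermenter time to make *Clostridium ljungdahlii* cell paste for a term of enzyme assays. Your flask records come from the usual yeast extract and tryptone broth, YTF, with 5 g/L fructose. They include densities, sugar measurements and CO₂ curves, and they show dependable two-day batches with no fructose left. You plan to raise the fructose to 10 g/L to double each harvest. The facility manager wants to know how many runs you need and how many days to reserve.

Your whole booking depends on what limited those flasks. In plain YTF, this organism runs out of iron before fructose. It then ferments steadily while adding little mass, so extra sugar would mostly buy you a longer run. Look for a flat CO₂ rate with fructose remaining, and resist explaining it away as acidification.

At 5 g/L fructose, adding 20 µM iron(II) should roughly halve the batch and enlarge the harvest by more than half. That is about three times the paste per cultivation hour.

For more sugar, budget about 5 µmol iron per gram of fructose and subtract the broth's own supply of roughly 5 µM. Ten grams per litre therefore calls for around 45 µM added iron. This extrapolates from sparse evidence, so try doses on either side using your own ingredients and one preculture. Check that the rate keeps climbing until the sugar ends.

Now divide the paste required by the remeasured harvest, round up, and multiply by batch time plus turnaround. Hold iron constant across runs, because it shifts products from acetate towards ethanol and could confound your assays.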